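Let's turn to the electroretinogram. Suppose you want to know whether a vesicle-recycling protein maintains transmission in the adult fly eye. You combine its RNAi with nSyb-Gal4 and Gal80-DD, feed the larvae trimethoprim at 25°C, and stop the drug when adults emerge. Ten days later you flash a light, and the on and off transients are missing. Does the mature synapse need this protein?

First, rear those flies at 18°C, still on 1 mM trimethoprim, right through pupation. At 25°C the stabilized repressor only partly restrains Gal4, so you might be recording from synapses that never formed properly. Give the adults plain food at 25°C as they emerge. Then, on day 1, check that both climbing and the transients match control-RNAi flies. A dark reporter or plenty of empty pupal cases can't establish that, and every new line needs checking. Transients that start normal and later fade are your evidence for an adult requirement.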